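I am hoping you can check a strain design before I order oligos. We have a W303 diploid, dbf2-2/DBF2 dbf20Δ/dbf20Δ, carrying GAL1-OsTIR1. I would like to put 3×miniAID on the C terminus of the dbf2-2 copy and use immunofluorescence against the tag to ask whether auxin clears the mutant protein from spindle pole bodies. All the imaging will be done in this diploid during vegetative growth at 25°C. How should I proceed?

You can tag this strain directly. Trouble arises when dbf2-2 is a cell's only source of the essential activity, as in a dbf2-2 dbf20Δ haploid. There, one or three miniAID repeats are lethal even before induction, and CDC14-TAB6-1 has to go in first. Your diploid has a wild-type DBF2 copy, which will supply the activity whatever the tag does to the mutant protein. You have no reason to add a bypass that would alter Cdc14 regulation.

1. Amplify the 3×miniAID-kanMX cassette with homology on either side of the stop codon. Transform the diploid and select on YPD with G418 at 25°C.
2. Check both junctions by PCR. The cassette can enter either homolog, so expect roughly half of the correctly targeted clones to have it on the wrong one.
3. Amplify the coding region with one primer in the tag, and sequence the product to confirm that the tagged copy carries the dbf2-2 mutations. Amplify the untagged copy separately and confirm that it is wild type.
4. Spot clones and the parent on YPD and on 2% raffinose with 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Expect growth on all of these plates, because untagged Dbf2 is not targeted for degradation.
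5. Freeze at least two independent clones and record their full genotype.
6. Induce OsTIR1 in liquid culture at 25°C, add auxin, and run a western blot time course. Use it to choose when to fix the cells, since growth will tell you nothing about depletion here.
7. Stain auxin-treated and solvent-treated cells together, using a spindle pole marker and the untagged parent as a background control. Make sure that you can see the fusion at the poles without auxin, and compare cells at the same mitotic stage.

If the pole signal falls to background while the marker remains, auxin has cleared the mutant protein to your limit of detection.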